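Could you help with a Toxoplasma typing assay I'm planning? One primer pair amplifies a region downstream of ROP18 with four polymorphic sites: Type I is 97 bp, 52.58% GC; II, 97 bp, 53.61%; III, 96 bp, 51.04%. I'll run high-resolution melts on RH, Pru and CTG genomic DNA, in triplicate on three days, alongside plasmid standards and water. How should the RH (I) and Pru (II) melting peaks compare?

I'll turn the percentages into bases first. Type I has 51 GC pairs out of 97 and Type II has 52, so Pru has one net extra GC pair at the same length. At about 0.41 °C per percentage point of GC, I get a rough shift of 0.4 °C in Pru's favour.

Could sequence context undo that? Stability depends on neighbouring bases, and RH and Pru may differ at several of the four sites. Those stacking effects could move the gap by a few tenths of a degree, but reversing it would require them to line up against the extra GC pair and outweigh it. Nothing given points to that, so I treat it mainly as uncertainty in the size of the shift.

Next I wonder what differs between the tubes besides sequence. Salt carried over from a DNA preparation would shift its melt on all three days, and clean plasmid standards wouldn't cancel that error. However, erasing 0.4 °C would take roughly several millimolar of extra monovalent salt in the final reaction, or an appreciable change in free magnesium. That is unlikely with similarly purified DNA at comparable inputs in one master mix. After amplification, the plasmid and genomic reactions are also melting the same short product.

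I expect each strain to give a single peak, with Pru melting roughly 0.4 °C above RH and each close to its matching plasmid. The peaks will overlap considerably, but high-resolution melting should distinguish them, most clearly on normalised difference plots.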